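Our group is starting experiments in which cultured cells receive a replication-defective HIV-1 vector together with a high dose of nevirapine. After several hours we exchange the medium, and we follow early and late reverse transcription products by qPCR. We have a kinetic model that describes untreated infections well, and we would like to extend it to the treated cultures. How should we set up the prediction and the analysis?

The usual approach is to switch the synthesis rate back to normal at the medium exchange, which tends to overpredict recovery. Synthesis can remain depressed for hours, and adding particle decay may not close the gap. Your starting prediction should be a plateau or shallow rise, with late products affected most.

Let the data determine the restart. Run cultures with no drug, a pulse and uninterrupted drug, giving each the same medium changes. The last group reveals synthesis that leaks through the block. Sample at the exchange, every hour afterward and once much later. Express everything against a single untreated value, because scaling curves to their own maxima conceals a shortfall.

Next, compare the pulsed slope with the initial untreated slope, and examine the residuals after the exchange on their own. If the model runs high, add a lag or a fraction that never resumes. Test that version on a pulse schedule you did not fit.

Support for slow recovery comes from a narrow set of conditions, so gentler dosing, better washing or different cells may behave differently.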